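A hasty reader might decide that colicin N, an antibacterial protein, can do without a certain sugar on E. coli, since cells lacking the sugar's supply enzyme still leak potassium almost normally. Yet deleting the enzyme that attaches it stops the leak. The supply mutant possibly keeps enough receptor for a small dose.

Channel recordings invite a similar mistake. The CLC-0 mutant Y512A is said to have lost the slower of its two ways of closing, so every interruption in current gets assigned to the faster one. In fact, slow closures remain common. Both readings rule out a contributor that may still be at work.

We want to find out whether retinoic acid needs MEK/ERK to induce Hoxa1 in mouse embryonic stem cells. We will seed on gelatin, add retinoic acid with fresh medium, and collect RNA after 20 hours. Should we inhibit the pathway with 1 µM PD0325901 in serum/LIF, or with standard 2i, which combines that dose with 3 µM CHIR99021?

Either design equates treatment with absence. Where something escapes the treatment, its effects are wrongly attributed elsewhere.

| Case | Presumed off | What remains | False reading |
|---|---|---|---|
| Colicin | Supply mutant | Possibly some receptor | Sugar is unnecessary |
| Channel | Y512A | Slow closures | All closures are fast |
| Stem cells | 2i | Late ERK activity | Hoxa1 ignores ERK, even if it needs it |

Choose PD alone. The fact to learn is that CHIR can allow phosphorylated ERK to return about eight hours after feeding, which would affect over half of this assay. Nanog autorepression can thus persist in 2i while vanishing in PD alone. Whether Hoxa1 behaves likewise remains to be tested.

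Adapt cells for two passages, and include wells without retinoic acid in each medium. Since the rebound may not occur in every lab, compare phosphorylated and total ERK in both media at 1, 4, 8, 12, 16 and 20 hours.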